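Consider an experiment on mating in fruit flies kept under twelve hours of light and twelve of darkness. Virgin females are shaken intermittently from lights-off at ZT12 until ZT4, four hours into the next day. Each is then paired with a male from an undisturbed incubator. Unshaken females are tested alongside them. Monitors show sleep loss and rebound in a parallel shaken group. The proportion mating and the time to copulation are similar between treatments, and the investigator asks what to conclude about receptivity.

A negative result after shaking deserves particular caution when the deprived animals are males and the treatment covers only the night. Male courtship remains roughly normal after ZT12-ZT0, although it falls after ZT16-ZT4 and is severely impaired after 16 hours. Stopping at the overnight result would therefore miss a real effect.

Here the deprived animals are females, and their partners are rested. The male pattern does not carry over to receptivity, which is not known to decline after roughly 12 to 20 hours of deprivation. The window is also already 16 hours long, and rebound indicates that it created sleep need. The usual analysis is appropriate.

First, count the pairs that mated within the observation period in each treatment. Report the difference in proportions with a confidence interval. Fisher's exact test is suitable when the pairs are independent.

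Second, compare time to copulation using survival curves. Treat pairs that never mated as censored at the end of observation, because dropping them would discard the females that may be least receptive.

Third, confirm from the recordings that males courted both groups similarly. Mating depends on both partners, and a female must be courted before her acceptance can be judged.

Fourth, examine the width of the intervals. Narrow intervals around zero argue against a substantial change, whereas wide ones mean that more pairs are needed.

Finally, state that shaking from ZT12 to ZT4 caused no detectable decline in female receptivity under these conditions, and present the sleep records with that statement.

There is no need to add a group given equal shaking over a shorter window. That control helps decide whether a deficit comes from prolonged sleep loss or mechanical stress, and this experiment has no deficit to explain.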